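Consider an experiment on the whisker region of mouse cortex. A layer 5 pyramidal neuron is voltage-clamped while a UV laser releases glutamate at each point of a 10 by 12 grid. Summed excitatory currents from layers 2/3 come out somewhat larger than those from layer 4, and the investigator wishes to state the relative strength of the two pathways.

These sums understate both pathways, probably unequally. Released glutamate also drives parvalbumin (PV) interneurons, which fire first and apparently prevent some excitatory neighbors from spiking. No single multiplier repairs this, and GABA-A antagonists provoke epileptiform discharges. Instead, express halorhodopsin in PV cells and apply 593 nm light from 7 ms before until 60 ms after each flash. Map every neuron with and without this light, and compare pathways using the silenced map. Because the effect has been little studied, report each layer's silenced-to-control ratio for your own preparation.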